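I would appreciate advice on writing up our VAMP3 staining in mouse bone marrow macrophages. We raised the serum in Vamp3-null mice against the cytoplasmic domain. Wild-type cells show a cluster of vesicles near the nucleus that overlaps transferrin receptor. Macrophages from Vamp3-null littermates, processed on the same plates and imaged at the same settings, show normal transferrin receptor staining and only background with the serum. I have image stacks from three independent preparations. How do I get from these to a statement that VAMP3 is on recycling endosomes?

You can go ahead with an ordinary colocalization analysis.

Serum against one member of a conserved family can mislead when the cells contain little of that member and much more of a relative in the same compartment. This holds even for serum raised in a knockout, since tolerance to the remaining relatives is not guaranteed. In that situation, you would have to measure each family member in the cells before interpreting the picture.

Your littermate macrophages already answer the question. They retain the other VAMP genes and still have the compartment, yet the signal disappears under your exact staining conditions. Staining supplied by a relative should have remained. You therefore have no need for a survey of paralog abundance or for serum adsorption.

Here is how I would finish.

1. Confirm that the stacks are unsaturated, and use single-label samples to check for bleed-through between channels.

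2. Outline cells without reference to the VAMP3 channel, so that you do not favor attractive examples. Apply the same background correction throughout, and use the null cells to set the threshold for positive serum staining.

3. For each cell, divide the above-threshold VAMP3 intensity inside transferrin receptor-positive structures by the total above-threshold VAMP3 intensity. Work on optical sections or volumes, because projections can create apparent overlap.

4. Summarize each preparation separately, and treat the preparations as your replicates. Show the spread among cells as well.

5. Present wild-type and null images together with identical display ranges, and give the fixation method and serum dilution.

If the measurements bear out what you see, state that VAMP3 localizes to transferrin receptor-positive recycling endosomes in these macrophages, and note that the staining is absent from matched knockout cells. That validation covers this cell type and protocol, so repeat it if you later change tissue, species or fixative.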